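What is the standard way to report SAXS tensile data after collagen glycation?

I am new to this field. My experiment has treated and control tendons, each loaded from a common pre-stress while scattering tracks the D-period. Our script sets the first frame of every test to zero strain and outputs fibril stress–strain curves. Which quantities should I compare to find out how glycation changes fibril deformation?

Best answer: Recover the first-frame periods that your script zeroes out, and see whether the groups agree. Glycation can move this baseline, D₀. With concentrated methylglyoxal it may fall by 1–2 nm, approaching the full extension of untreated fibrils at yield. Two samples that end at an identical period then get very different strains. The size is poorly established for milder glycation, so judge your own shift against your control extension.

With a negligible shift, keep the script. With an appreciable one, put absolute D on the horizontal axis and make these your main comparisons:

1. Report D₀, which shows where the fibrils began.
2. Report D at tissue yield, defined by a 0.2% offset, which shows where they arrived. Fit two Gaussians if the peak splits.
3. Report the greatest slope of smoothed fibril stress against D, which gives stiffness in MPa/nm.

Estimate group differences with confidence intervals and a batch term. The difference in yield period minus the difference in D₀ equals the difference in extension. Add percentage strain afterwards, but never use it alone to claim that treated fibrils reach a longer period.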